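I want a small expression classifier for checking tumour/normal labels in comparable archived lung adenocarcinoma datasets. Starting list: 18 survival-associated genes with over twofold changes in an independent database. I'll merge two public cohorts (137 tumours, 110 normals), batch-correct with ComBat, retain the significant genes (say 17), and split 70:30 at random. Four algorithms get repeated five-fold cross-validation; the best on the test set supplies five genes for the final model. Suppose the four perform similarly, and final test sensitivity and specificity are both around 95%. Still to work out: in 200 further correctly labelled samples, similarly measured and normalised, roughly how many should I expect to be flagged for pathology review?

At 95% sensitivity and specificity, about 5% of correctly labelled samples will be flagged whatever the tumour/normal mix, which gives 10 of 200.

Could that performance be a product of selection? The test samples contributed to gene filtering and to choosing the algorithm, so the estimate is not fully independent. For it to collapse, though, those choices would need room to exploit chance. The genes came with independent evidence of twofold changes, filtering removed just one of 18, and the four algorithms performed alike, so picking the winner gained little. Lung tumour and normal tissue also differ so strongly that many five-gene subsets should separate them well. Any optimism is probably a percentage point or two, less than the sampling uncertainty from about 74 test samples.

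The simple estimate holds. Plan for roughly 10 pathology reviews, with about 5 to 20 being unsurprising. Since these labels are correct, all would be false alarms, and that is the background workload for using the classifier.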